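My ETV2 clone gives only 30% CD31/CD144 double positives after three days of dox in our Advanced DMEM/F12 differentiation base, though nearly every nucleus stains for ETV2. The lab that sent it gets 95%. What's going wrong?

Most likely it's the medium, since your staining shows that induction works. If you add dox straight to iPSCs, Advanced DMEM/F12 is a poor base, partly because it contains insulin, which lowers purity.

1. Rinse and give 1 µg/mL dox in plain DMEM/F12, changed daily for three days, without serum, ITS or standard B-27. Expect to harvest fewer cells than you seeded, and expand afterward.

2. Dox alone needs a nearly confluent start. Seed about 2 million single cells per well of a six-well plate the day before, in mTeSR with 10 µM Y-27632.

3. Harvesting may be stripping the markers, particularly CD144. Use brief Accutase rather than trypsin, and process HUVECs alongside. If an undissociated well stains nearly uniformly, the problem is your flow preparation.

4. If you prime with CHIR99021, your base may be fine. Titrate 4 to 8 µM for 48 hours with fresh stock and look for mostly Brachyury-positive nuclei before dox. Start at about 20,000 cells per cm², trying half and double that. Include 50 ng/mL each of VEGF-A and FGF2, 10 ng/mL EGF and 10 µM SB431542 during dox, and feed daily.

Clones may differ, so check with one plate: plain versus Advanced DMEM/F12, each at 1, 2 and 3 million cells per well. Ask the sending lab for their exact protocol too, including whether the 95% was measured after enrichment or replating.

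If nothing helps, thaw an early vial, test for mycoplasma and try their medium or priming with 6 µM CHIR. Meanwhile, CD144 beads can recover usable cells from your 30%.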